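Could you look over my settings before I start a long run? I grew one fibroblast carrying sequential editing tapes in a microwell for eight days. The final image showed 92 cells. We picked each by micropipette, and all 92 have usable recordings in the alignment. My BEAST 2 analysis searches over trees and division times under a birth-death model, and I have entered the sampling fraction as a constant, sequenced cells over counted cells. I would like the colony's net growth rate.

Keep that constant. A counted sampling fraction can bias growth when the sequenced cells are a subset, possibly because capture and filtering favor some lineages while the model assumes a uniform draw. In that setting I would estimate it as an effective parameter. You analyzed every living cell, so there was no selection, and the fraction really is 1.

I would run it this way.

1. Fix the sampling fraction at 1 and the origin at eight days.
2. Keep your search over topology and times, using SciPhy with separate tape rates and unequal insertion probabilities.
3. Estimate both birth and death. Collecting every survivor does not mean that no cells died earlier.
4. Run independent chains and make sure they converge on the same answer.
5. Report r, the birth rate minus the death rate, with its 95% interval.

Finally, see whether exp(8r) is broadly compatible with 92 cells and whether ln(2)/r suits your fibroblasts. A colony this small will give a fairly wide interval.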